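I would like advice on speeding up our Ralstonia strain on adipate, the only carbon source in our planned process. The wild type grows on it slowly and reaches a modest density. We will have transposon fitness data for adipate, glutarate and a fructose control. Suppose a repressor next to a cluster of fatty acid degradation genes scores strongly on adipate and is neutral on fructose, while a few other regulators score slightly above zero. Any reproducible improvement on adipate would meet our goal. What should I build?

Make one in-frame deletion of the strongly scoring repressor and compare it with the wild type on adipate. That is the right first construct for this goal.

A leading score needs extra care when the parent cannot use the substrate at all. Most of the pool then stands still, and a mutant that barely grows can be hugely enriched. On glutarate, for instance, a Ralstonia strain needs a second repressor deleted along with the top hit before it grows robustly.

Your wild type already grows on adipate, so the enriched mutants are outcompeting cells that also grow, and you only want to improve on that. In the same Ralstonia strain that needs two deletions for glutarate, removing just the repressor that scores strongly on adipate improves adipate growth. You have no reason to plan around a partner.

1. Check that the hit is well supported. Fitness above 1 with a t-score above 4 on adipate is a workable filter. Its neutral fructose score and its catabolic neighbors both favor a role specific to this kind of substrate.
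2. Build the deletion in frame, to limit effects on the adjacent genes, and verify it.
3. Grow the mutant and the wild type side by side, in replicate, with adipate as sole carbon source. Start them from comparable precultures at the same density.
4. Compare lag, growth rate and final density. The pool score measures relative enrichment, so these curves are what tell you how large the gain is in your strain.
5. Judge the mutant on adipate, since that is all your process will feed it. Its performance on glutarate does not affect this choice.

Leave the slightly positive regulators in your records without building anything from them now. When the curves confirm a reproducible improvement, take the single deletion forward as your process strain.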